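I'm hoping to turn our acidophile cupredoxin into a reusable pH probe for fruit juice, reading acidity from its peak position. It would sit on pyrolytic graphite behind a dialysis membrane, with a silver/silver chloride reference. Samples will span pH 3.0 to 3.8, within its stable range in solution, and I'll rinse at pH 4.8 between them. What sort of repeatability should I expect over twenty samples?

A reusable sensor needs its immobilised component to come back unchanged after every exposure, and your stability range belongs to the free molecule. An adsorbed protein has a surface competing with the interactions that hold it in shape. Altering its charge may tip that competition, with no guarantee of a way back.

Your juices straddle pH 3.5, about where this cupredoxin loses almost its whole wave on graphite. Expect the first of the more acidic samples to end the probe's useful life. The rinse won't reset it, and peak-finding software may go on turning background bumps into pH readings. You could easily blame fouling by the juice and spend weeks on filtration.

Acid alone can irreversibly disable a protein on an electrode at a pH it tolerates in solution. It seems to remain adsorbed with an altered structure, though that explanation isn't proven. Your probe's range must therefore be measured on the assembled electrode.

Do that in clean buffers before trying juice. Take fresh films from 4.8 to progressively lower values, a few tenths of a unit apart, and back again. Compare each film's final-to-initial peak area, after baseline subtraction, with that of a film swapped only between pH 4.8 buffers. To cover your samples you will almost certainly need another protein or surface, and should accept a new pairing only if it passes this test at pH 3.0.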